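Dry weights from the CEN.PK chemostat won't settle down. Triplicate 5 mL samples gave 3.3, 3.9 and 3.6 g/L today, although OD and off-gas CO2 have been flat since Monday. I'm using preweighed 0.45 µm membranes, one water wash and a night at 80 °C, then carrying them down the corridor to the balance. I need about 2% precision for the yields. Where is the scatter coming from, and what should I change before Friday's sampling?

Most likely you are weighing too little biomass. Each filter holds about 18 mg, so 2% is only 0.36 mg, which moisture or static can easily exceed. With OD and CO2 flat, the culture is probably fine.

For Friday, I would change these things in order:

1. Control moisture. Dry the membranes before taring, carry them in a desiccator and cool them for 30 minutes before both weighings. Take them out one at a time, and use an antistatic device if readings wander.
2. Filter 15 to 20 mL, giving 55 to 70 mg. If triplicates would remove more than about 5% of the working volume, collect effluent on ice, checking that its OD matches the vessel's.
3. Discard the sample line's dead volume, mix just before each aliquot because yeast settles quickly, and measure aliquots by mass.
4. Wash twice with 20 mL of water, and run three blanks with cell-free medium to correct for membrane mass changes.

Beforehand, redry and reweigh today's filters using the desiccator. If they converge, the final weighing was responsible. If not, put unused membranes through your old routine: scatter near 1 mg implicates taring or handling, while tight blanks point to sampling.

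If the larger volume clogs the membranes, centrifuge it, wash twice and dry the pellets to constant weight in tared glass tubes.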